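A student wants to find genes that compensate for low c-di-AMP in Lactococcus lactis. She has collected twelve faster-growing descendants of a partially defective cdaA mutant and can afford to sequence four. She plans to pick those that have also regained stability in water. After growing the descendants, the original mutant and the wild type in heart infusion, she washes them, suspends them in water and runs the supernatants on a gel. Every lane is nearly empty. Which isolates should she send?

Question 1. What would be wrong with declaring all twelve stable and sending any four?

She could pay to sequence isolates that are still fragile. The original mutant also looks stable, so the gel cannot show recovery. Growth in heart infusion, GM17 or salted broth can conceal the defect even in washed cells.

Question 2. How should she rerun the screen?

She should dilute GM17 starters 1:100 into glucose-yeast extract broth with no added NaCl, grow them to an OD600 of about 0.5, and repeat the washes and water treatment. Changing the final medium is what matters most. Extra cultures of the original mutant with 0.05 to 0.2 M NaCl serve only as rescue controls.

Question 3. What result would justify sequencing an isolate?

It should repeatedly resemble the wild type while the original mutant, grown in the same unsalted broth, releases clearly more DNA and rRNA. Evidence for the medium effect is limited, so those two controls must separate first. If both stay blank, she should check the washes and try another medium.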